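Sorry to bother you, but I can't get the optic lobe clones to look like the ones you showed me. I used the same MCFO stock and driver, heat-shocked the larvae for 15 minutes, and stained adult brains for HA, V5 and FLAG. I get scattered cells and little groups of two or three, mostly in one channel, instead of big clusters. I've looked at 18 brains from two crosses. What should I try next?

It's no bother. My best bet is that the heat shock came too late. Big clusters need the flip to happen in a neuroepithelial cell or neuroblast with plenty of divisions left. By late third instar, many of the cells you hit are neurons or their immediate precursors, which gives just the singles and small groups you describe.

Collect eggs for about four hours, keep them at 25°C, and shock separate vials at 24, 48 and 72 hours after hatching. Keep the 15 minutes for this series and include an unshocked vial, since leaky FLP can also label scattered cells. Five to ten brains each should show whether earlier shocks give bigger clusters.

The other likely contributor is too little heat, which would also explain seeing mostly one color per group. Food warms slowly, so use a 37°C water bath with the water above the food and the plug pushed down. Add a 30-minute vial at 48 hours. More heat should mainly give more clones and color mixtures, while earlier heat should give larger ones.

If it's always the same channel across all brains, test the other two antibodies and their secondaries on a strongly shocked sample. If the clusters still don't appear, bring me the images and your timings, and we can compare them with the originals and check the stock.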